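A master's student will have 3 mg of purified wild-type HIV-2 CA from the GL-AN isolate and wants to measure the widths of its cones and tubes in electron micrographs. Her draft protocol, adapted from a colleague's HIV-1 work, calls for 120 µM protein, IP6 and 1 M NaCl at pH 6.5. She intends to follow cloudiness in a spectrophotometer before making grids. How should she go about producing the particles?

**1. An HIV-2 protein is going into an HIV-1 buffer made with NaCl. Why does that matter?**

GL-AN CA is sensitive to which anion is present. In NaCl it shows little or no assembly despite the IP6, so she could mistake usable protein for a failed purification. In about 1 M sodium or potassium glutamate with IP6, assembly begins in seconds to minutes. Simply adding more NaCl is a poor first choice, since 3 M or above works only unreliably.

**2. What should she mix instead?**

She should adopt the complete working recipe, including its pH. Glutamate at her planned pH of 6.5 would yield mainly spheres, whereas pH 7–8 favors cones and tubes.

She first prepares a double-strength solution of 2 M potassium glutamate, 100 mM potassium HEPES and 2 mM IP6, adjusted to give pH 7.0 after dilution. She then combines 20 µL with 20 µL of 400 µM CA. This gives 200 µM protein, 1 M glutamate, 50 mM HEPES and 1 mM IP6. After one hour at 37 °C, she can expect cones and tubes along with some spheres.

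**3. How can she tell whether the change is right for her batch?**

Different labs get different results, so she should set up three more reactions that vary only in salt: 1 M sodium glutamate, 1 M NaCl and 3 M NaCl. She tracks absorbance at 350 nm and images all three, since cloudiness could also be aggregation.

Ordered particles in glutamate alone support the change. Particles in 3 M NaCl as well show that concentrated chloride is an option. Comparable rates and shapes in the two 1 M salts mean that either will do. No particles anywhere would point to her preparation or a recipe that doesn't transfer.

She should run these small reactions first, then commit the remaining protein to potassium glutamate once the grids show cones and tubes.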